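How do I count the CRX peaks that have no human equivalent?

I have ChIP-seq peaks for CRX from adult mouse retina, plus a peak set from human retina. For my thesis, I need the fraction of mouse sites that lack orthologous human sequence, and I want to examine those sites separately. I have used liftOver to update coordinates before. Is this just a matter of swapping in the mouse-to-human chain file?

Whole-genome alignments built by different pipelines miss different regions, because each has its own rules for anchoring and discarding matches. Two can place the same percentage of your peaks while disagreeing about which ones. When liftOver says "Deleted", you have learned only that its chains lack the region, and no threshold will change that. You need a second source to fail before calling a peak non-alignable.

1. Fetch the chains and an independently built multispecies alignment, for example Ensembl EPO mammals. One derived from the same chains will share their blind spots. Put everything on matching assemblies.
2. Lift the peaks using `-minMatch=0.1`.
3. Look up the full set in EPO as well. Keep any peak in which one or more bases align to actual human bases instead of gaps.
4. Treat a hit from either source as alignable. With N peaks, A liftOver hits, B EPO hits and C hits in common, your fraction is 1 − (A + B − C)/N.
5. Compare the mapped regions with your human CRX peaks. Those that overlap are conserved. Those that do not are alignable but unbound, and must stay out of your non-alignable set.
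6. Make a two-by-two table of success and failure for the sources. Confirm that double hits land in the same place, and browse the flanking genes of some single hits, because pooling also pools mistakes.
7. Rerun your downstream comparisons while demanding more aligned bases, to see whether the conclusions hold.
8. Describe the leftovers as "not alignable by either method". If you can only run liftOver, say "not mapped by liftOver" and flag the percentage as a likely overestimate.

Something like half of the liftOver failures may turn out to be alignable, which matters greatly when they are the group you plan to study. The evidence for that size is narrow, though, so let your own table supply the number instead of dividing by two.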